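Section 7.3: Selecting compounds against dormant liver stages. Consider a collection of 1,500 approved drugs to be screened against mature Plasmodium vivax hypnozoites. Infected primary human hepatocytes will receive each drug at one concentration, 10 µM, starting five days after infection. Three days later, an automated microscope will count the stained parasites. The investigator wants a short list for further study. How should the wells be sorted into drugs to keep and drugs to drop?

Sort by host condition first. Hypnozoite counts often rebound at doses that injure hepatocytes, so ranking on parasites alone could discard a drug that works at lower concentrations.

Count host nuclei in every well and compare them with vehicle controls. Where about 20% or more are lost, call the well unresolved and retest the drug in a dilution series, whatever its parasite count. This precaution may recover few hits. Keep drugs that inhibit reproducibly at doses leaving nuclei intact. Where the screening well shows intact nuclei, read the parasite count normally and confirm any hits.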